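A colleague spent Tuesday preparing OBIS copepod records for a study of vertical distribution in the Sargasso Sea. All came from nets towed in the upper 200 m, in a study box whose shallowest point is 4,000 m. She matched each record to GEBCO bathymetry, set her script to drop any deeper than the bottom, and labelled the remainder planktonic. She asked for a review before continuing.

Her procedure is sound. Such a filter can discard about half of the depth-bearing records in shelf-heavy compilations, probably because bottom samples lie right at the cutoff. Those data need a coarse contour check and a pixel check reported separately. Her nets, however, stayed at least 3,800 m above the seabed, far beyond ordinary grid error. She should keep the filter and proceed. Losses vary between collections, so she should confirm that the number dropped is zero, as these depths imply.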